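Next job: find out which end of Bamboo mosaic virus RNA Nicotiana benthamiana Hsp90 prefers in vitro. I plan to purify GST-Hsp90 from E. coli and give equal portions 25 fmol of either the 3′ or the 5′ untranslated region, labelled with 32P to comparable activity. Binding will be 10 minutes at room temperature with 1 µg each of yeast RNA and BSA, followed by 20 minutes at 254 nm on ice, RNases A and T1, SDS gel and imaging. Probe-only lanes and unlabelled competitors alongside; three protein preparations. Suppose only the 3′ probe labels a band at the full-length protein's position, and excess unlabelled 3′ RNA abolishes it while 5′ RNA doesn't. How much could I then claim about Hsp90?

To appear in that band, 32P has to be in RNA that binds, cross-links and stays attached after digestion. Everything else runs away as small fragments, and your probe-only lanes reveal any resistant RNA. An end label would usually be trimmed off, so use body-labelled transcripts.

That route means the 5′ probe could bind yet leave no signal, if its contact site cross-links poorly or lacks the labelled nucleotide. Your competition addresses this, because unlabelled RNA only has to occupy the protein. If the 5′ RNA bound the same site comparably well, an equal molar excess should reduce the band, and it doesn't. The yeast RNA, at several hundred times the probe's mass, also makes general stickiness unlikely.

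The label could also end up on the GST portion, which would give a band in the same place. But GST would have to discriminate between two viral RNAs amid all that carrier, and it is an ordinary negative control in these assays precisely because it binds RNA so poorly. A GST-only lane is a cheap addition that readers will expect, and I would expect it to be blank.

Finally, a co-purifying E. coli RNA-binding protein could take the label, and repeated preparations would not exclude that. It would need both to prefer the 3′ RNA and to migrate with the fusion at roughly 110 kDa, whereas most likely contaminants are smaller. That is an unlikely coincidence, and a band shift after tag removal would settle it if needed.

You could reasonably claim that recombinant Hsp90 binds the 3′ untranslated region directly in vitro, without other plant proteins, and prefers it to the 5′ region. The experiment would not give an affinity or fold preference, exclude weak or separate 5′ binding, or show that the interaction occurs or matters during infection.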